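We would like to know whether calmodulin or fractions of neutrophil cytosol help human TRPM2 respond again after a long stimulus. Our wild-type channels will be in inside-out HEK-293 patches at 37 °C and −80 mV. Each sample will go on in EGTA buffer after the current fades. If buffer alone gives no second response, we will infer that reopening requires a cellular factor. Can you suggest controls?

Your most useful control is a stronger chelator. EGTA alone leaves human TRPM2 inactivated, but CDTA can restore some current with no added protein, probably by freeing trapped Ca²⁺. Treat that as a lead to verify, since it rests on a sample trace with no quantification.

With 10 µM dioctanoyl-PIP₂ and 200 µM AMP always present, inactivate in about 110 µM Ca²⁺ and 32 µM ADP ribose. Then expose separate patches, for the same time and without Mg²⁺ or ADP ribose, to 1 mM EGTA, 10 mM CDTA loaded to about 1 nM free Ca²⁺, or plain 10 mM CDTA. Test once for 1–2 s. Rescued channels appear to shut down much faster, so they cannot stand in for untouched ones.

Should EGTA work without Mg²⁺, skip CDTA. Should loaded CDTA work while EGTA fails, suspect something else, such as Zn²⁺ removal. Should only plain CDTA work, retain it and work on the assumption of Ca²⁺ trapping. If any wash succeeds, abandon the claim that reopening strictly requires a cellular factor.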